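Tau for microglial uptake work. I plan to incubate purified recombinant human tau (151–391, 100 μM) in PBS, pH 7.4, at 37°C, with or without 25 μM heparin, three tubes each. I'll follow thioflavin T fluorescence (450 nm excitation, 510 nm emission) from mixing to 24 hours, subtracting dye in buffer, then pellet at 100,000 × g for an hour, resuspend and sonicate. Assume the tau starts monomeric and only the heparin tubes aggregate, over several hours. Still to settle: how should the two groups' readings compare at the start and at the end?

Thioflavin T becomes strongly fluorescent when binding to cross-β structure restricts its internal rotation. Subtracting dye in buffer removes the free-dye background from both groups, but leaves any signal caused by soluble tau or heparin. Tau is at 100 μM in both, so its small monomer contribution should be shared.

Heparin is the component that does not cancel. It is a polyanion and can associate with the cationic dye, potentially raising fluorescence without any fibrils. That association is largely electrostatic and is strongest at low ionic strength. The roughly 150 mM salt in PBS screens it, and positively charged tau competes for the heparin. To change the comparison, the offset would have to approach the signal from fibrils formed out of 100 μM tau, which is unlikely. It would also appear on mixing, whereas aggregation develops over hours. A heparin-plus-dye blank would measure it directly.

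The first reading could also differ if aggregation began during handling. With assembly taking several hours, however, a delay of a few minutes should contribute little.

The two groups should therefore start at about the same low reading, near the blank or slightly above it. The heparin tubes should then rise, possibly after a short lag, and be much brighter at 24 hours, probably at or near a plateau. The tubes without heparin should remain near their starting value. The exact fold difference depends on dye concentration and instrument settings, and the later pelleting and sonication have no bearing on these readings.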